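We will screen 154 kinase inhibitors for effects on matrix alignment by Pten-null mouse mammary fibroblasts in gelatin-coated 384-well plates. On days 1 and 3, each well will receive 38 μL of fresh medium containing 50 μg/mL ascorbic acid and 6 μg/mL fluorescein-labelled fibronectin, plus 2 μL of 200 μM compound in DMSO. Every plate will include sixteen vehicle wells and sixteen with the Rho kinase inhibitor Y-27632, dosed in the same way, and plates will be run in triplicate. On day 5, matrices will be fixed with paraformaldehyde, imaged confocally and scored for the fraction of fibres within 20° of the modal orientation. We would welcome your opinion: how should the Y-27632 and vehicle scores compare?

The two sets of scores will probably fail to separate usefully, because both sets of wells will contain dying or badly impaired cells and little matrix.

Adding 2 μL of DMSO stock to 38 μL of medium gives 10 μM compound in 5% DMSO. That is roughly ten times the usual upper limit for prolonged culture, and it is present for four days. At this level, fibroblasts can be expected to stop dividing, lose their normal shape and, in many cases, detach. A small solvent effect would be handled by the matched vehicle wells, but here the solvent removes the behaviour being measured. Y-27632 would normally lower alignment by reducing contractility, yet the vehicle wells will have little aligned matrix to lose. Orientation scores from sparse fibres and debris will be unreliable, as will any ranking of the 154 inhibitors.

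Dilute 10 mM stocks in medium to 200 μM, so that the same addition gives 0.1% DMSO. Before screening, run one plate to confirm intact monolayers and clearly lower alignment with Y-27632.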